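Anyone testing nasal swabs might assume that the chemistry starts at the laboratory. But nasal enzymes can degrade RNA throughout the journey. Collect the swab into proteinase K and the RNA keeps for days, probably because those enzymes are destroyed. Protection has to begin when the waiting begins.

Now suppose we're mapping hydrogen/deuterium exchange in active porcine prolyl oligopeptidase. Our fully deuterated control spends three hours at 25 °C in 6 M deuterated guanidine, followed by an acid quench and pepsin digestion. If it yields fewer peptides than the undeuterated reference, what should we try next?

Here too, an enzyme waits beside something it might digest, so starting material can vanish before analysis. Our incubation is the journey, and our protein is both nasal enzyme and RNA. Molecules that remain active probably cut those already unfolded. We lose peptides containing proline and alanine, along with their back-exchange corrections, and adjusting the pepsin comes too late.

The evidence is thin, but this protease can cleave itself even in 6 M guanidine, despite preferring short substrates. So inhibit it while it's still folded. Try a 13-fold excess of a tight-binding inhibitor for 30 minutes, confirm inhibition, and then add guanidine. Prepare an uninhibited tube too, because a covalent inhibitor can hide the catalytic peptide. If self-cleavage is responsible, the missing peptides should return in the inhibited tube.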